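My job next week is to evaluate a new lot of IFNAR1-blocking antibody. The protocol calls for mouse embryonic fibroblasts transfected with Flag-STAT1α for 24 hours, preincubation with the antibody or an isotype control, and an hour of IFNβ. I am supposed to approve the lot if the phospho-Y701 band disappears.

I could reject a good antibody by taking a surviving band as failed blockade. Overexpressed STAT1 can be phosphorylated without IFNAR1, and blocking the receptor wouldn't remove that signal. This isn't universal, and the evidence goes no further than unquantified blots in one setting like mine. I'd trust our construct only after seeing a low untreated signal and clear IFNβ induction without antibody. But nothing here requires it. I'll test both antibodies on untransfected fibroblasts, with and without IFNβ, and judge the lot by endogenous phospho-Y701 relative to total STAT1.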